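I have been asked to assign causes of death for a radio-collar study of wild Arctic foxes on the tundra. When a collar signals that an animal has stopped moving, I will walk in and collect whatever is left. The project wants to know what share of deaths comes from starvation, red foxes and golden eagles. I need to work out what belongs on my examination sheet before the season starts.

Ordinarily I would check the skull for talon holes, but that can miss an eagle. In captivity, some eagle-killed Arctic foxes have punctures across the back of the neck and shoulders and none in the skull. Some have feathers in the mouth, even when mostly eaten. Nobody has shown this for wild foxes, so I should look without assuming it. Feathers could come from scavengers, so they will only prompt inquiry, while wounds and tracks decide. My sheet will require inspecting the skull, opening the jaws, and skinning the neck and shoulders.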